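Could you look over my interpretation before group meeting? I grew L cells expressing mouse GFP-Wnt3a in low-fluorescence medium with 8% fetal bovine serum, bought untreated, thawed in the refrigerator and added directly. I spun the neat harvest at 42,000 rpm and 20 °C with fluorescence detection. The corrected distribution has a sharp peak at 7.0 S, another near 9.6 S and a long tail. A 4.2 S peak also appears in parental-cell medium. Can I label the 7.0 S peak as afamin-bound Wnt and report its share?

The natural first move is to assign the peaks by position and integrate them, and here that is right. The afamin share comes out low when serum has been held at 56 °C before culture, because heating impairs formation of the complex. Your serum was untreated and went from refrigerator to medium, so you need no heating comparison or afamin rescue.

Go ahead and label 7.0 S as the afamin complex, 9.6 S as the probable trimer, and the tail as larger assemblies. The 4.2 S peak is albumin-associated background, as your parental control indicates. Divide the area of each region by the total area, and state how you handled that background. Use areas because a sharp peak looks more abundant than a broad tail holding the same signal.

Roughly a third of the signal in the complex and half in high-molecular-weight forms would be ordinary for intact serum. Those forms appear to retain activity, so the tail is no reason to repeat the harvest. Present it without assigning masses.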